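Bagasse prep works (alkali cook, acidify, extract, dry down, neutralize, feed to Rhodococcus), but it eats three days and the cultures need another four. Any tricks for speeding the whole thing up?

The biggest saving is probably skipping extraction and drying, since Rhodococcus often tolerates diluted alkaline liquor.

1. Neutralize, spin and sterile filter the liquor, then test it at 10, 25 and 50% against your usual extract. That makes prep about a day.
2. If it inhibits, keep the extraction but back-extract into dilute base, ending near pH 8, and strip the residual solvent briefly.
3. Start the seed during the cook with a little substrate, then inoculate at 10% while it's growing to shorten the lag.
4. Use baffled flasks no more than a fifth full at 30 °C, and sample twice daily, as they may finish before day four.

If you need the cleaner feed, make one large batch and freeze aliquots, which removes prep from most runs.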